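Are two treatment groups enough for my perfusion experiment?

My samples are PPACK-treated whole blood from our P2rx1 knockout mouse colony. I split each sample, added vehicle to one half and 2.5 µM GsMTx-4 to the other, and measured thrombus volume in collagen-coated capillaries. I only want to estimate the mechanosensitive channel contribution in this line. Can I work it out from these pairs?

The standard vehicle comparison can overstate that contribution when platelets have functional P2X1, which aids thrombus growth and loses roughly 40% of its calcium response at this dose. Ordinarily, you would therefore compare 1 µM NF449 plus GsMTx-4 against NF449 alone.

Your knockouts have no P2X1, so that problem cannot occur and your pairs are enough. Calculate 100 × (1 − treated volume/vehicle volume) for each mouse, then summarise across animals. Present it as the GsMTx-4-sensitive share in this line. Assigning it to Piezo1 would require separate genetic evidence.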